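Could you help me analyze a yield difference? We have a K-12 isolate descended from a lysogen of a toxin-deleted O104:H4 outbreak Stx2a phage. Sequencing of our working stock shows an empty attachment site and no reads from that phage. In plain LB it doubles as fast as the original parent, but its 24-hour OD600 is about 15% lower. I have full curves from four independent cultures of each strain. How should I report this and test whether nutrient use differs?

Curves like these arise when two strains grow equally fast on plentiful nutrients but differ in how much biomass they make or retain later. In K-12 carrying the outbreak phage or a close relative, low final OD can reflect spontaneous induction and lysis early in stationary phase. That requires the prophage, and your sequencing shows it is gone. An ordinary growth comparison is appropriate, with no need for phage qPCR or titers.

Subtract the medium blank and make sure readings lie within the instrument's linear range. For each culture, fit ln(OD) against time during exponential growth and calculate doubling time as ln(2)/slope. Report the ratio of final ODs with a confidence interval, using independent cultures as replicates.

Next, grow both strains from washed starters in minimal media with single carbon sources, and compare rates and yields. Confirm any important difference by dry weight, since cell size and shape affect OD. Finally, search your sequence data for mutations relative to the parent, and test promising candidates by complementation.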